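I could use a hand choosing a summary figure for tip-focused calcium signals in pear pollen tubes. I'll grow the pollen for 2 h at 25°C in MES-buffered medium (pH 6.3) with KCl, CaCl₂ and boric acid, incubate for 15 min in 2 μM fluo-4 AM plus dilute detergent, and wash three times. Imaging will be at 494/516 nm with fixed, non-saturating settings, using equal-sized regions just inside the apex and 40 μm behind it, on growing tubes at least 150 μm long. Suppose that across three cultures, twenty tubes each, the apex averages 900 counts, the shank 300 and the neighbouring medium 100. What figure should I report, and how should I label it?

The medium contributes 100 counts to both regions, leaving 800 at the apex and 200 in the shank. Their ratio is 4.0, whereas the raw ratio of 3.0 understates the contrast.

If that result proved misleading despite sound imaging, one unseen cause could be natural fluorescence from the tube, which a reading of the medium cannot capture. However, pollen autofluorescence comes mainly from the grain's outer wall, and both regions lie at least about 110 μm along the tube from the grain. The tube itself is usually dim at these wavelengths. Explaining the gradient would require 600 extra intrinsic counts specifically at the apex, which is implausible. An illustrative uniform contribution of 20 counts would only shift the corrected ratio to about 4.3. Unloaded tubes imaged at the same settings would readily confirm this.

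Fixed settings also cannot reveal differences in dye content or cytosolic volume between regions. A point 40 μm behind a growing tip is normally still rich in cytoplasm, so a fourfold artefact is unlikely. Smaller differences, together with fluo-4's nonlinear calcium response, do prevent reading the ratio as a concentration ratio.

The figure to report is about 4.0, labelled "background-subtracted apex-to-shank fluo-4 fluorescence ratio", with the shank defined as 40 μm behind the apex. It should be calculated for each tube as (apex − medium)/(shank − medium), then summarised across the three culture means. It is a relative measure of the tip-focused calcium signal.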